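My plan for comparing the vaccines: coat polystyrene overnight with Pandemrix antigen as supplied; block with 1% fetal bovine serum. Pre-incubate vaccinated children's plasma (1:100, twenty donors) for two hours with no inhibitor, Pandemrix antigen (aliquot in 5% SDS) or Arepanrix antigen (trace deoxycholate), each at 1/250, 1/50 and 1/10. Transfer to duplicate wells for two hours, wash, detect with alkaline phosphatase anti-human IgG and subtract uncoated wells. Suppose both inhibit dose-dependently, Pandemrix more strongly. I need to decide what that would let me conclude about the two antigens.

Your Pandemrix competitor brings 0.02%, 0.1% and 0.5% SDS into the plasma, and that mixture then sits on the coating for two hours. The upper two concentrations can disrupt antibody binding and strip adsorbed antigen and blocker. Plasma at 1:100 supplies only roughly 0.7 mg/mL protein, which may buffer the lowest dose but cannot absorb 5 mg/mL SDS. Arepanrix's trace deoxycholate is no equivalent, and subtracting uncoated wells cannot correct for lost specific binding. Detergent alone could therefore give your whole difference, including its dose dependence.

The 5% SDS stock also unfolds the antigen, hiding some epitopes and exposing others, so you would be comparing differently treated proteins. Coating only with Pandemrix could further favour it as the matching competitor, although that is probably the smaller effect.

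You could not conclude that the antigens differ, or that the children's antibodies prefer Pandemrix. Arepanrix inhibition would suggest shared epitopes, provided its buffer is inactive. Repeat with SDS-free Pandemrix, matched protein concentrations and buffers, and each vaccine as the coating. Include buffer-only competitors at every dilution, and test an unrelated response such as anti-tetanus IgG, which neither vaccine should inhibit. Only a difference surviving those controls would indicate different epitope content.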